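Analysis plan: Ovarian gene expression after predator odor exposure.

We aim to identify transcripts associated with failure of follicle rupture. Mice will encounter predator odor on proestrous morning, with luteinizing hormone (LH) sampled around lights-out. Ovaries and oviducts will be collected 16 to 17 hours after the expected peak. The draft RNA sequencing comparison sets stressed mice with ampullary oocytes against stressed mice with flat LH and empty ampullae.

The odor comes hours before the expected surge, so the supposed failure group could include mice that ovulated early and whose oocytes have left the ampulla. Their ovaries would contribute luteal transcripts that we might wrongly attribute to failed rupture.

We will therefore assign groups only after examining the full oviducts. Ovaries will be preserved promptly, and any oviduct lacking ampullary oocytes will be opened completely with fine needles in buffered saline under magnification. We will log oocyte counts, positions and tissue damage. Unstressed controls must show cumulus-enclosed oocytes in swollen ampullae.

The expression model will distinguish three classes: ampullary oocytes, oocytes further down, and two fully searched, empty oviducts. The primary contrast will compare the third class with the first. The second will be described separately, and incomplete negative searches will remain unclassified. Surge status will be a separate variable.

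Results will refer to ovulation undetected at collection, since later rupture remains possible. Position is only indirect evidence of timing, so any claim of early ovulation will require another cohort collected sooner.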